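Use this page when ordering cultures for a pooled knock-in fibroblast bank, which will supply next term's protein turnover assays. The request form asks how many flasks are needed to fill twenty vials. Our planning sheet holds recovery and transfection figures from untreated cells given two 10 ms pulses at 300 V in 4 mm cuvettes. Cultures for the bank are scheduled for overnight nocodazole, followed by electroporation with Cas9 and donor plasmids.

1. Set aside the sheet's recovery figure, because 300 V can kill most nocodazole-arrested fibroblasts.
2. Pilot 250 V after 15 hours of arrest, since the gentler pulse should keep most alive.
3. Also try untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette. Pretreatment barely helps knock-in, whereas this may lift the apparent rate about fourfold.
4. Include a DMSO control, because that estimate reflects one reporter system and outcomes elsewhere vary.
5. Divide the edited cells required by the best verified yield per flask to size the order.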